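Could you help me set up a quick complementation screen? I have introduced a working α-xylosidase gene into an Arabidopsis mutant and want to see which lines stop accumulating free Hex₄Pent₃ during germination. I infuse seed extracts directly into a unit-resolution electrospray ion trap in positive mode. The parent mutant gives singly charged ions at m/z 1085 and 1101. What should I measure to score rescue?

Send the parent extract for accurate-mass LC-MS/MS in negative mode before choosing your readout. Your trap's survey scan cannot tell potassiated sugar from sodiated, oxidized sugar at 1101, and germinating mutant seeds can be rich in the latter.

Ask for the deprotonated ions at 1061.341 and 1077.336, since potassium cannot explain that 15.995 Da spacing. Have 1077 fragmented. A 136 Da loss to 941, replacing the usual 120 Da loss, places extra oxygen at the reducing end. If it is present, track both compounds individually against wild type when scoring rescue.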